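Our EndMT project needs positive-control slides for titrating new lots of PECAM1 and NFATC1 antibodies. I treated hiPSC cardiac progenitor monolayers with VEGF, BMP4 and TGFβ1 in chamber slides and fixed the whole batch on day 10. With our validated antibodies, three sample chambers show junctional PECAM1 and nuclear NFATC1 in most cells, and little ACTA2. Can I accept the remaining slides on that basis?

Yes. Clean day-10 staining can mislead when these cells must remain endothelial in further culture, because they may drift toward a mesenchymal state, probably owing to BMP4 and TGFβ1. Yours were all fixed on day 10, so the staining describes exactly the material you will use. Run your usual dilution series alongside the validated lots and a secondary-only control, and choose the dilution with the best specific signal over background. Later stability varies among labs, so check uninduced cells at the endpoint if you ever culture a batch for longer.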